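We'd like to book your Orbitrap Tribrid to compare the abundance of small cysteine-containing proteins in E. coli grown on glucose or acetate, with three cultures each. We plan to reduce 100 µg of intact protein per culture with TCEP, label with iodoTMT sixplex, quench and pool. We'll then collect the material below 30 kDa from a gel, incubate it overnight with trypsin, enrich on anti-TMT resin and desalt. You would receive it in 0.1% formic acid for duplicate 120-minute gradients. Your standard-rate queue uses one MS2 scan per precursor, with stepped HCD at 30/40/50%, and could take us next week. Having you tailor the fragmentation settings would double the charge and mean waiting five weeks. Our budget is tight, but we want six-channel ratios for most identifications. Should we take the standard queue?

What matters for your ratios is whether one spectrum can give both a sequence and usable reporters. Too little collision energy leaves the tag largely uncleaved, while too much releases reporters but destroys the larger fragments needed for identification. The iodoTMT reporters generally benefit from more energy than ordinary peptide sequencing needs, so a single setting near 30% would concern me. The standard method, however, combines fragments made at 30, 40 and 50%, covering both needs. Tailoring might improve the balance, but I see no reason to expect a large gain.

Could too few of your identifications carry a tag? Only cysteine peptides are labeled, which would matter in a whole digest, but your anti-TMT enrichment selects for exactly those. You also start with 600 µg in total and pool before the gel, so there is reasonable room for losses, and they are shared across channels. Small proteins may yield just one or two suitable peptides, but different fragmentation settings would not create more.

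MS2 quantification does allow co-isolated peptides to compress ratios. Your size cut and enrichment both simplify the mixture, and the two-hour gradients spread out what remains. Some fold changes may still be understated, but that doesn't empty channels, and adjusting collision energy would not remove the interference. A protein nearly absent on one carbon source could give three weak channels under any method.

That leaves detection of the reporters themselves. The sixplex ions are about one mass unit apart, at m/z 126 to 131, so they need no special resolution. They do have to fall within the scan, and a general method with an automatic lower limit can cut them off for some precursors.

Take the standard queue next week, and just confirm on the booking that the MS2 scan starts at m/z 120 or below. I'm fairly confident you will get six-channel ratios for most identifications.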